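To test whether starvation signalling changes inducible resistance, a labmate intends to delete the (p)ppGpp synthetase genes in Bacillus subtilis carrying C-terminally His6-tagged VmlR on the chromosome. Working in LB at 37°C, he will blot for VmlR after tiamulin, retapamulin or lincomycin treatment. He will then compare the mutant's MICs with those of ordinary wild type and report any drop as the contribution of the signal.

That comparison would credit starvation signalling with the tag's effects. Before any deletion, his strain is already down about eightfold for retapamulin and fourfold for lincomycin, though it looks normal on tiamulin. Poorer contact with the ribosome could be responsible, as could a smaller supply of protein.

He should begin with replicated, parallel twofold MIC series for wild type, VmlR-His6 and a vmlR knockout, covering all their endpoints on each drug. The wild-type/tagged ratio is the handicap, and the tagged/knockout ratio is the protection left.

He can expect substantial protection and strong induction by retapamulin and lincomycin, but neither proves the response is native. Inactive VmlR accumulates beyond the active form in low lincomycin, most likely because working protein clears the stalling that induces it. He therefore needs to compare vmlR transcripts in tagged and wild-type cells at a few subinhibitory doses.

A mismatch is reason to try retagging. Given a match, I recommend trying the present strain, picking each drug's exposure from its own growth curves and 30-minute blots, and scoring the synthetase mutant against VmlR-His6.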